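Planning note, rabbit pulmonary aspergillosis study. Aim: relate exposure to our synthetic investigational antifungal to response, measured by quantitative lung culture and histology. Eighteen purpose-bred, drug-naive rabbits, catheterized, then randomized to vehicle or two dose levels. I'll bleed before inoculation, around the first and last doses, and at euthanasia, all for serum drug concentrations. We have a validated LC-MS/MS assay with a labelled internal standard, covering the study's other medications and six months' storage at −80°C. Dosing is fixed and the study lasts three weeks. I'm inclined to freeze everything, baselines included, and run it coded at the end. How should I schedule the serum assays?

The main cost of waiting is that nothing learned from the serum can influence the live phase. Would anything be done differently with an early result? Dosing is fixed, so there is no adjustment for a concentration to guide. Unexpectedly low or variable exposure would be disappointing, but the analysis relates response to the exposure each rabbit actually achieved, and that can be measured afterwards.

Could the samples deteriorate in the meantime? The oldest will be about three weeks old when the study ends, against six months of validated stability at −80°C. Even a substantial instrument delay would leave ample margin.

The baselines deserve a thought, because an unexpected signal discovered at the end could not be remedied by replacing an animal. Yet where would that signal come from? The compound is synthetic and investigational, and the rabbits are purpose-bred and drug-naive, so neither endogenous production nor previous treatment is credible. Interference from the other study medications is covered by the validation, and the labelled internal standard should compensate for ordinary differences in recovery and ionization, including those in serum from sick animals. Assaying baselines early would spend an extra run on a question these facts already largely settle.

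Is there any positive advantage to batching? Comparing first-dose and last-dose concentrations is cleaner when both are measured against the same calibration, since drift between separate sessions cannot then masquerade as accumulation or altered clearance. Coding also keeps concentration results from revealing treatment assignments to anyone assessing the animals, cultures or histology. Eighteen rabbits with serial bleeds may fill more than one analytical batch, but that is routine for a validated method with its usual calibrators and quality controls.

Keep the schedule you proposed. Freeze all the serum at −80°C as it is collected, baselines included, and assay it coded after the last euthanasia, within the validated storage period. If it takes several batches, keep each rabbit's samples together and spread the treatment groups across them. No interim assay is needed.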